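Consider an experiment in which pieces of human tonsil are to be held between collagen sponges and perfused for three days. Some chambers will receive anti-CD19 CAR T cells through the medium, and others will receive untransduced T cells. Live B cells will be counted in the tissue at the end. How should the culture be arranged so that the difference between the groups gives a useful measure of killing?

The sponges stand out, because tonsil perfused between them sheds immune cells and loses viability. Ignoring proliferation, the count works out as follows:

Live B cells remaining = starting cells − cells shed − background deaths − CAR-dependent kills.

Controls estimate the two middle losses but cannot restore the missing targets. Those losses must therefore be reduced, which 0.5% agarose does. The final term must also remain measurable, and it does: a few CAR T cells enter embedded tissue and deplete B cells within about two days. So embed in 0.5% agarose, and dose with the gel intact.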